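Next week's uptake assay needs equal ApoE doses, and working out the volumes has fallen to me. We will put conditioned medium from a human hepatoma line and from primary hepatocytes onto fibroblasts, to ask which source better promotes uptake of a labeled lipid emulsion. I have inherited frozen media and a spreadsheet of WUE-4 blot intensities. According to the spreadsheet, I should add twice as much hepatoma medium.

Those volumes are only right if the antibody sees both sources equally well. Hepatoma cells can secrete sialylated ApoE without any treatment, and WUE-4 gives less signal for that form even after SDS-PAGE. I could overdose the hepatoma arm and then mistake the extra protein for greater potency.

Before calculating doses, I will take two equal test aliquots from each batch and incubate them at 37°C for an hour, one with broad-specificity neuraminidase and one with buffer. Sample buffer goes in afterward. They will all run on one gel, at linear loads, beside enzyme alone. I need to see the upper bands shift down and the signal plateau with longer digestion.

Using summed bands per microliter, I will set hepatoma volume = primary volume × digested primary signal / digested hepatoma signal. The fibroblasts will receive undigested medium, since removing sialic acid could itself affect uptake.

Few cell types have been characterized for this bias. If both sources show the same digested-to-mock gain, it cancels and the spreadsheet's ratio stands.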